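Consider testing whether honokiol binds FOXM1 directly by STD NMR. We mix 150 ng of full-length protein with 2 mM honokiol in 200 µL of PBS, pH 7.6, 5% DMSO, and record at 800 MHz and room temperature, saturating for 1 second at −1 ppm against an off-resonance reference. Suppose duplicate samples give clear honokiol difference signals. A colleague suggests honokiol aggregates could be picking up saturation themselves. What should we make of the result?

We should first compare amounts. At roughly 85 kDa, 150 ng of FOXM1 in 200 µL is about 9 nM, so honokiol is in roughly 200,000-fold excess, against the usual hundredfold or so. So little protein is very unlikely to saturate a detectable fraction of the ligand in one second. Meanwhile, 2 mM is well above honokiol's expected solubility in 5% DMSO. Slowly tumbling aggregates can absorb saturation at −1 ppm and pass it to exchanging free molecules, equally well in both duplicates. We should run the same sample without protein, expecting the signals to persist, then retest with soluble ligand and micromolar protein. The signals probably come from aggregates and do not establish FOXM1 binding.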